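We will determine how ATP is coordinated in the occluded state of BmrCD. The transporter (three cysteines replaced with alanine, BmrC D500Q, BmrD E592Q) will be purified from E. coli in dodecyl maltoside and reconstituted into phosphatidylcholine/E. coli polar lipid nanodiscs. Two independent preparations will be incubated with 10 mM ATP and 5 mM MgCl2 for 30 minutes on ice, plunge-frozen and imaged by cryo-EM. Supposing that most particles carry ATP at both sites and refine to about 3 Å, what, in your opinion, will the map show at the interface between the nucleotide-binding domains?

Your nucleotide supply should comfortably last. The mixture gives nearly 5 mM MgATP against roughly 10 to 30 μM transporter. Even one turnover per minute, generous for this mutant on ice, would consume under 1 mM, leaving enough to saturate sites with submillimolar affinity.

Could the trapping mutations distort the interface? They replace the acidic residues following Walker B, so they may shift the attacking water and neighbouring side chains, probably by around an ångström. Changing the overall coordination would require motifs to move several ångströms, which is unlikely because the main ATP contacts remain intact. Such substitutions chiefly prolong the prehydrolysis state, although they limit what you can say about native catalytic geometry.

I expect the occluded map to show a closed, head-to-tail dimer with two ATP molecules sandwiched at the interface. Each will lie between one subunit's Walker A loop and the other's signature motif, with adenine stacked against the A-loop aromatic residue. Magnesium should bridge the β- and γ-phosphates, contacting the Walker A serine or threonine and the Q-loop glutamine. Expect modest asymmetry between the degenerate site containing BmrC Q500 and the consensus site containing BmrD Q592. At 3 Å, the γ-phosphates should be clear, magnesium probably visible, and waters mostly unresolved.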